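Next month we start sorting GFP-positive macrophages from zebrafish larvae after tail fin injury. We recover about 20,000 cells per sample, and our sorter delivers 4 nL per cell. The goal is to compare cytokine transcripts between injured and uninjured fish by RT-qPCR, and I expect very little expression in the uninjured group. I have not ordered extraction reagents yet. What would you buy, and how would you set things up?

Order RNeasy Plus Micro. Genomic DNA could raise your low baseline and shrink the apparent induction. With small samples, this kit's gDNA Eliminator column leaves only traces. RNAqueous Micro sounds safer because it includes DNase, but it tends to leave more, and a further digest may not finish the job. The evidence is modest and comes from whole embryos, so pilot your macrophages.

Sort into 350 µL of lysis buffer, which easily accepts your 80 µL. Extract about five samples with the removal column and five without, then treat half of each eluate with Heat&Run DNase.

Skip reverse transcription and run qPCR on 2 ng of each, including no-template wells. Use reference gene primers that work on genomic DNA, plus a multicopy repeat assay, because a blank gene assay can hide residue. For each assay, the fraction left is roughly 2^(Cq untreated − Cq treated).

If only a faint repeat signal remains, extra digestion is optional. If the gene appears too, digest and test again. Confirm RNA integrity before making cDNA.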